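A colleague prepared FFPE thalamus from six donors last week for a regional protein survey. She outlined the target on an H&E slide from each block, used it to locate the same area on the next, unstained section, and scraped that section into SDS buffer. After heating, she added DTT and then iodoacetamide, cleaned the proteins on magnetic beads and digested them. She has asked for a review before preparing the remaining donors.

Most people would reduce and alkylate in the lysate just as she did, and here that is the right choice. The order becomes a concern when the extracted tissue itself carries H&E. In that case, up to 80% of the peptide yield can be lost, with eosin the probable cause, and the remedy is to wash the proteins on beads before adding DTT and iodoacetamide.

Her H&E slides served only as maps. Everything in the tubes came from unstained sections, so neither dye was present during the reactions. There is no reason to rearrange the protocol or repeat the first batch.

She should process the remaining donors the same way, with extraction and de-crosslinking followed by reduction, alkylation, bead binding, washing and trypsin. A final peptide clean-up is worthwhile because SDS can outlast the protein washes. She can then quantify the digests fluorometrically and inject equal amounts. Recording the scraped area and section thickness will let her compare recovery across batches as part of ordinary quality control.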